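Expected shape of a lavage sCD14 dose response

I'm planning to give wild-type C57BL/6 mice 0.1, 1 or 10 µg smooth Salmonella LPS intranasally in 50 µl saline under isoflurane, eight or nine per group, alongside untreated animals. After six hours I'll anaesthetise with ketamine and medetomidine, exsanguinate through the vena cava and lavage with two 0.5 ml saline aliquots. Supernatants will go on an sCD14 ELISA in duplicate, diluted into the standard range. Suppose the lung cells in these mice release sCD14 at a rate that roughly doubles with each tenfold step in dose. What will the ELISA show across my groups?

Your lavage samples what has accumulated in the airspaces over six hours. If clearance and fluid recovery are similar across groups, concentration should follow release rate, and diluting into the standard range keeps the assay from flattening the top of the curve.

The main alternative source I would consider is plasma, since LPS loosens the alveolar barrier and blood contains sCD14. To distort the pattern, leak would have to supply an amount comparable to local release. As a rough estimate, the extra plasma recovered this early at these doses would be a few microlitres in a millilitre of lavage, diluting circulating sCD14 several hundredfold. Meanwhile, stimulated airway cells release it directly into the space you wash, and exsanguinating first limits blood contamination. Leak may add a little at 10 µg, but it is unlikely to create or conceal the trend. Lavage albumin, together with plasma albumin and sCD14, would let you estimate its contribution if you want to attribute the protein specifically to lung cells.

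Your untreated animals also skip the isoflurane and saline, so their difference from the lowest dose includes any effect of instillation. That should be small beside the LPS response, and it is shared by all three dosed groups, so it cannot explain the steps between them.

I expect the ELISA to show low levels in untreated mice and a steady rise with dose, at roughly 1:2:4 for 0.1, 1 and 10 µg. That is about fourfold across the hundredfold dose range, and approximately a straight line on log-log axes. Any sCD14 already present before dosing will compress the raw ratios somewhat, and uneven intranasal delivery may make individual mice in neighbouring groups overlap, but the group means should follow the release rates.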